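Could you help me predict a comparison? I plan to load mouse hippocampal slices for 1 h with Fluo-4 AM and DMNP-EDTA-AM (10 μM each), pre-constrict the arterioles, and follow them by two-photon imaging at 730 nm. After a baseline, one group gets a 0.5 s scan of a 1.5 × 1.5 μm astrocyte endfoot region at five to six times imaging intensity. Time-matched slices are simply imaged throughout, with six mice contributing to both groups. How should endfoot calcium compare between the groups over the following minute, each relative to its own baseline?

Fluo-4 fluorescence rises when the dye binds free calcium, whatever its source. DMNP-EDTA loaded as the ester picks up calcium inside the cell and releases it on photolysis, which two-photon excitation at 730 nm can drive.

Because imaging uses the same wavelength, it could uncage calcium too, raising the baseline or depleting the cage. However, two-photon absorption scales with intensity squared, so five to six times the intensity gives about 25 to 36 times the photolysis rate. The targeted scan also spends 0.5 s on a patch that an ordinary frame crosses in roughly a millisecond or less. Its dose therefore equals thousands of frames or more, delivered at once, whereas the trickle released by imaging can be buffered and pumped away. Background uncaging would have to approach that burst to erase the difference, which is unlikely, and the time-matched slices would reveal any drift.

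The brighter scan could also affect the signal without the cage. Bleaching would lower fluorescence, but dye exchange with the adjoining cytoplasm should soon refill so small a region. Light-induced injury could raise calcium, although a brief scan from a gentle imaging power makes photolysis the likelier source. If no uncaging occurred, the expected trace would be flat or briefly dipped, while injury would tend to give a persistent rise with swelling. The same scan in slices without the cage would check that attribution.

The targeted endfeet should show a clear calcium rise above their own baseline, beginning within about a second, possibly amplified by release from internal stores, and declining over seconds to tens of seconds. The imaging-only endfeet should stay near baseline, apart from occasional spontaneous events and slight drift. Both peak and integrated responses over the minute should be greater in the uncaging group.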